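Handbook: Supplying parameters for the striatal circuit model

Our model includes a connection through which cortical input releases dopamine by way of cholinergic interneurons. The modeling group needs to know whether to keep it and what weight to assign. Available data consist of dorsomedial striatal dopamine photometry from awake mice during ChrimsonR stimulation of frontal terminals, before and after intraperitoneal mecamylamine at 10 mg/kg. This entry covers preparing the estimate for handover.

Dopamine evoked by optogenetic corticostriatal stimulation can survive systemic mecamylamine even when more than half of it is sensitive to the same drug given locally. This holds at a dose that strongly suppresses visual responses. Fitting the injection data could therefore erase a real connection from the model, so base the weight on local infusion.

1. Prepare mice with optofluid cannulas, or add infusion access to existing implants. This matters most, because it brings drug directly to the tissue being stimulated and measured.
2. Dissolve mecamylamine that day at 2 µg/µL in sterile saline and filter it. Use a pump and a 10 µL gas-tight syringe for steady flow.
3. Acquire a reference recording of about 7.5 minutes, with trials 30 seconds apart. Sample several input strengths using single pulses and 20 Hz trains of three and ten, initially at 10 ms, 625 nm and 5.5 mW.
4. Deliver 1.2 µg over about 10 minutes at 0.06 µL/min, then rerun the same trials so that the peaks are comparable.
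5. Schedule a matching saline day for every mouse, counterbalancing the order. Otherwise, rundown and fluid effects will inflate the weight.
6. Extract peaks within two seconds of stimulation. When z-scoring, use a common mean and standard deviation for the two recordings, because separate scales distort their ratio.
7. Calculate 100 × post-infusion peak / baseline peak for each pulse count. Fit the weight to the additional loss under drug relative to each animal's saline session.
8. Verify that evoked cholinergic interneuron calcium signals persist, since an infusate near 10 mM may also inhibit NMDA receptors.

Label the estimate as provisional and specific to this region and stimulation, because evidence across doses and sites is lacking. Leave the residual response unassigned. It could come from unblocked receptors, midbrain collaterals or muscarinic signaling.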